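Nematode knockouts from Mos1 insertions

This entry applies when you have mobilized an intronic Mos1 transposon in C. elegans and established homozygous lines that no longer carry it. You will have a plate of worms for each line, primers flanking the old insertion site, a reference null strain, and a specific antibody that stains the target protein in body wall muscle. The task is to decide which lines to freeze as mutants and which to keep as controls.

Most people would run PCR and keep the shortened products, but small or distant lesions can silence a gene without shifting the band.

1. Stain every line beside wild-type and null worms, because normal-sized products cannot justify discarding lines or choosing controls.
2. Test weakly staining lines for complementation against the null, because failure implicates your gene.
3. Sequence their entire locus against the parent, including introns, because exons may be intact.

Evidence for such losses is thin and comes from flies, so check your own staining against your gels.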